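A ready-made peptide control is meant to show that drug-treated cells can still display antigen to T cells. It can pass even when the drug has removed some of the display molecules, probably because plentiful peptide stimulates the T cells fully anyway.

Imaging protein delivery to yeast peroxisomes can be just as forgiving. Cells have so much spare carrier protein that a transport mutant looks normal until the supply is cut. Each assay has slack that absorbs a real loss.

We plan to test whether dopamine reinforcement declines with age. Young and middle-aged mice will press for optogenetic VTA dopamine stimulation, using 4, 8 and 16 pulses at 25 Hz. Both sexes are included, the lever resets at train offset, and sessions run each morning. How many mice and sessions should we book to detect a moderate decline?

A power calculation assumes that the measure moves when its cause does, which may fail under such easy conditions. Constant access is our surplus peptide or carrier: it lets modest rewards sustain pressing, probably at the animal's physical limit. A large cohort could then give a precise but misleading null.

Immediate re-arming can flatten differences between trains, and might flatten an age effect too. Instead of diluting a reagent, we remove the slack with a wait. Results vary between labs, with mice flagging at 3 s in one setup and rats continuing on 20 s intervals in another, so book a pilot first.

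1. Train young mice to stable rates, then remove cues.
2. Test one train per session, in 10-minute blocks with lockouts of 0, 1, 3, 10 and 0 s from train offset.
3. Using each block's last five minutes, find a lockout that separates the trains, looking first near 1 s.
4. Calculate animal and session numbers from the variability at that lockout.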